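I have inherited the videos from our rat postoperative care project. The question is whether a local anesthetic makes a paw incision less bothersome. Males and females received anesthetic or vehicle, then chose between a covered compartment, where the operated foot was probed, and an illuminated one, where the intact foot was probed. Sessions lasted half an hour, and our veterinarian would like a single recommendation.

I first need to know whether there was avoidance to relieve in each sex. Matching totals cannot tell me, because they blend initial preference with learning. Limited mouse evidence suggests females can fail where males succeed, and I should check our rats.

I'll plot vehicle animals' light percentages in five-minute blocks by sex, then estimate last minus first with a confidence interval. I want dark preference with a progressive rise. Without that, my answer for that sex is "inconclusive." I'll pool only if both pass and agree, since otherwise I could dilute real relief.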